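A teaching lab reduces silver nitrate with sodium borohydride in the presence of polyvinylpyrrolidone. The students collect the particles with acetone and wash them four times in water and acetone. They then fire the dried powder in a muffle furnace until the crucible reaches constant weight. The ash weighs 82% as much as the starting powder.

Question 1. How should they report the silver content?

Answer: Report "at most 82%", then dissolve weighed powder in nitric acid and titrate with thiocyanate for the actual value.

Question 2. What else could the crucible hold?

Answer: It could hold sodium borate, which forms from borohydride and survives firing. Limited evidence suggests it can reach roughly a fifth of the powder's crystalline material.

Question 3. Why don't four washes and a constant weight prove purity?

Answer: Each acetone addition can precipitate the borate that the water just dissolved. Constant weight shows only that nothing more is leaving.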